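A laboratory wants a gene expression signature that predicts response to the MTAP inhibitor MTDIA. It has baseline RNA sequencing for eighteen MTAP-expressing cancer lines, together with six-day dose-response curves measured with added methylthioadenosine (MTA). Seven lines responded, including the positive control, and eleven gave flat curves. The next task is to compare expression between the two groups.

The eleven flat lines must be retested before they can form a resistant group. A line that is unaffected on day 6 can have a nanomolar IC50 by day 12, possibly because it compensates at first by raising MTAP. The positive control shows only that six days suffices for that control. A signature built now might therefore predict speed of response instead of sensitivity.

Treat the panel for at least 12 days, crossing a wide inhibitor series from 1 nM with 0, 10 and 20 µM MTA. Renew medium and compounds every 48 hours. On days 4, 8 and 12, count an aliquot and replate the rest in larger vessels. Correct for discarded cells, divide by the matching MTA-only count, and take the dose giving 0.5 as the IC50. Continue if it is still falling, since this schedule rests on only a few prostate lines.

Label a line resistant only if it stays flat throughout. Then compare expression, stating the duration and MTA concentration that defined the groups.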